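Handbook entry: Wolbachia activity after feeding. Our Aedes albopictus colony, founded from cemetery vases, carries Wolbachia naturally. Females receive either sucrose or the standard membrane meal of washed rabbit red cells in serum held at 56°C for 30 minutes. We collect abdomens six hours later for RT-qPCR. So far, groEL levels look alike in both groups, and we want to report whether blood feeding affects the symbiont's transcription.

The usual comparison of sugar with this meal tests only processed blood. Heating disables components that otherwise stay active in the midgut and can erase a rise in Wolbachia transcripts.

1. Split each donor's fresh serum and heat half, so donor differences cannot mimic heating.
2. Mix each half 1:1 with the same washed cells, keeping everything else equal.
3. Feed both alongside sucrose, because unheated versus sucrose best approximates natural feeding, while unheated versus heated isolates heating.
4. Until then, report "no detectable change with heat-inactivated serum." Evidence is limited, so measure the effect in this colony.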